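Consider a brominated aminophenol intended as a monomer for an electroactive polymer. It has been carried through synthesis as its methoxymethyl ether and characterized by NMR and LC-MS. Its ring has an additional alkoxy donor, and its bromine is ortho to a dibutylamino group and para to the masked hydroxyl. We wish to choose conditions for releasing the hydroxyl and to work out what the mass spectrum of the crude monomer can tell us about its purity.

The halogen found in the product need not be the one it started with, because bromination of very electron-rich rings can reverse in acid. In the proposed mechanism, the ortho and para donors favor protonation at the carbon bearing bromine, and halide then removes that bromine:

ArBr + HX ⇌ ArH + BrX

Set X to Cl, as in ordinary methanolic HCl. The mixture can now chlorinate ArH, so three arenes become possible. Replacing ⁷⁹Br with hydrogen subtracts 78 mass units and erases the halogen pattern. Replacing it with ³⁵Cl subtracts 44 and changes the 1:1 isotope pair to 3:1.

Now set X to Br. The liberated halogen is Br₂, which can regenerate ArBr. It follows that we should use HBr and exclude both chloride salts and scavengers that trap bromine.

Accordingly, add 4 equivalents of acetyl bromide slowly to 0.1 M substrate in dry methanol at −60 °C. Allow 30 minutes cold and roughly 12 hours at room temperature, verify conversion, and evaporate to the hydrobromide. Experimental support is slight, so look for both predicted impurities in a small run first.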